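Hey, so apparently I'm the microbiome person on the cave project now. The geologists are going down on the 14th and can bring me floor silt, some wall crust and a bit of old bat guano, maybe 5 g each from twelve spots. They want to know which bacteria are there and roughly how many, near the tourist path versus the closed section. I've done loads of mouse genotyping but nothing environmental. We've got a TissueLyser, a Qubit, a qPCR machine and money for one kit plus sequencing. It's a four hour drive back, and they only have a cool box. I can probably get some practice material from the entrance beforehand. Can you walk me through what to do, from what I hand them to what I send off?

Buy DNeasy PowerSoil Pro, then use 16S sequencing for who's there and 16S qPCR for roughly how many. Count your samples first, because three materials from twelve spots, plus practice and blanks, will nearly exhaust 50 preps.

Hand the geologists labelled sterile tubes, gloves, individually wrapped spatulas and two blank tubes to open underground. Ask for six spots per zone with matching materials, closed section first, plus photos. Frozen packs are fine for four hours. On arrival, mix, split and freeze at -80 °C, or -20 °C if necessary. Guano can carry Histoplasma, so arrange respirators and a biosafety cabinet with your safety officer.

Practise on entrance material now. Use 250 mg of silt or crushed crust, or 100 mg of guano, and run the TissueLyser at 25 Hz for two five-minute rounds, reorienting the adapters between them. Elute in 50 µL, mix zones across batches and include a blank in each.

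Crust may read nothing on the Qubit yet still amplify. If it doesn't, pool and concentrate several extractions. Run qPCR against a 16S standard, neat and at 1:10, where a gap well under 3.3 cycles reveals inhibition. Report copies per gram dry weight, comparing zones within each material.

If the practice silt yields little without inhibition, its minerals may be trapping DNA, so try washing the cells off in phosphate buffer and bead-beating them without the silt. This doesn't always help, so compare both ways on silt with and without a known dose of E. coli, then use one method for both zones.

Send about 20 µL of each extract frozen, blanks included, for V4 sequencing with 515F/806R at around 50,000 reads each. Ask the facility to add a mock community, and keep the remaining DNA.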